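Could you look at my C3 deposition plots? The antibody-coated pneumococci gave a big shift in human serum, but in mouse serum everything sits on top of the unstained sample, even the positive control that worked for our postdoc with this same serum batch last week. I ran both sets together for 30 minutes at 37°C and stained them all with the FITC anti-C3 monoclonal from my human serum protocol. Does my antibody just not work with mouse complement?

I can't see the plots here, but the likeliest problem is your detection antibody. Many anti-human C3 monoclonals do not recognize mouse C3, which would flatten the positive control too. Your anti-pneumococcal antibody may be fine.

Check the clone's species reactivity and ask what your postdoc stained with. Then repeat with their reagent or a FITC goat anti-mouse C3 polyclonal, titrating from about 1:100 to 1:500 for 30 minutes on ice. Split one opsonized positive control between the old and new stains to see what failed:

- If only the new stain works, it was cross-reactivity.
- If both stay flat, suspect your serum aliquot, since mouse complement loses activity easily with warming or refreezing. Use an untouched aliquot from minus 80°C, thawed on ice, or fresh serum, at 10 to 20% in buffer with calcium and magnesium.
- If the positive control recovers but your antibody adds nothing over serum alone, titrate the antibody and try up to 50% serum before concluding that it activates mouse complement poorly.

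Include heat-inactivated or EDTA-treated serum as your negative, because unstained bacteria do not reveal nonspecific staining. Zymosan makes a handy antibody-independent check of the serum. If you kept any opsonized bacteria, restaining those could give you the answer today.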